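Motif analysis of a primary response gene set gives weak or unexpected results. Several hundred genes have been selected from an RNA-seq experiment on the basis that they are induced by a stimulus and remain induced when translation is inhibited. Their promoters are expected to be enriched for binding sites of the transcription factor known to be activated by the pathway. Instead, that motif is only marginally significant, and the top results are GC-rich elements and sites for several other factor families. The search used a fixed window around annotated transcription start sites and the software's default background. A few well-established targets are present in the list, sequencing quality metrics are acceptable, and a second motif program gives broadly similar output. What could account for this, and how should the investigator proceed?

The likeliest cause is an unsuitable background. Primary response genes often have CpG island promoters, so GC-rich motifs win against poorly matched sequence, and a second program can share that bias. Rerun against promoters of expressed, uninduced genes matched for GC content, CpG content and expression. In HOMER, supply these with -bg, starting from 300 bases upstream to 50 downstream. If the GC-rich hits disappear, composition explains them.

Next, the list may be diluted. Translation inhibitors stabilise and induce many transcripts themselves, so require induction by stimulus alone and by stimulus plus inhibitor over inhibitor alone. With one late harvest, such as two hours, secondary response genes may still pass, because their RNA can catch up after early inhibition. In that case, check a few by PCR with and without inhibitor when they first rise. Then test the 50 to 100 strongest, earliest responders for the expected motif specifically, which avoids much of the multiple-testing penalty.

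The factor may also act mainly through enhancers. Check where it binds near the established targets in public ChIP-seq data. If those sites lie outside the window, search accessible regions within about 50 kb, using ATAC-seq peaks from a similar cell type. Simply widening the window mostly adds noise.

Finally, other families that survive these corrections may be real, because one stimulus usually activates several factors, such as SRF, ETS proteins and CREB. If enrichment stays weak, test a few genes by ChIP-qPCR or by measuring induction after depleting the factor. A weak motif result alone does not exclude its involvement.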